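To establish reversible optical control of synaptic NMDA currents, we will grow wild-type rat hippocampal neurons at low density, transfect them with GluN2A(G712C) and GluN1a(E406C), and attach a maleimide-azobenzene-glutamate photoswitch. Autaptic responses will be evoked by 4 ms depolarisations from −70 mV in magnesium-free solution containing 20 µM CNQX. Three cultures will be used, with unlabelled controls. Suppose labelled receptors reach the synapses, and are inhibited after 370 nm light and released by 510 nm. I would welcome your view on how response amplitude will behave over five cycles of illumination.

Your neuron keeps making its own NMDA receptor subunits, so each release of glutamate will reach a mixture of switchable and ordinary receptors. That limits the depth of inhibition. It would hide the effect only if labelled receptors carried very little of the current, which is unlikely with both subunits overexpressed and reaching synapses.

During recording, the cell also admits calcium with every response in magnesium-free solution while the pipette dialyses it, which can cause rundown. However, it is clamped at −70 mV, stimulation is brief, and CNQX suppresses recurrent excitation. Over several minutes I would expect modest drift, which cannot mimic repeated recovery after green light. CNQX also competes at the glycine site, but this is a steady reduction, independent of illumination, and is offset by ordinary glycine supplementation.

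I expect amplitude to fall after each 370 nm exposure and recover after each 510 nm exposure through all five cycles, with little fatigue of the azobenzene. Inhibition should be partial, leaving a substantial residual current, and the recovered peaks may decline slightly. Unlabelled cells should show no light-locked alternation. Comparing each inhibited response with the green-light responses on either side will account for drift, and the plan should demonstrate reversible control.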